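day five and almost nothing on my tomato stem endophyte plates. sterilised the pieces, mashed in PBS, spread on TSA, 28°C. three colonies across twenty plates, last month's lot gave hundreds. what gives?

My bet is over-sterilisation or bleach carried into the mash, especially if the bottle was new or the stems thinner. In order of likelihood:

1. Sterilant got inside. Treat 3 to 5 cm lengths with 70% ethanol for 30 seconds and 1% hypochlorite for two minutes, rinse five times, then trim 5 mm off each end.
2. These plants had fewer bacteria. Young or cleanly grown plants can carry very few, so use the lower stems of older ones.
3. Extraction was poor. Grind 1 g thoroughly in 2 to 3 ml PBS and plate 100 µl neat, 1:10 and 1:100, since neat tomato extract can inhibit growth.
4. The plates or spreading were at fault. Pour fresh TSA and let the spreader cool.

To separate these in one run, split stems between your usual treatment, the gentler one and rinsing only. Also plate about 100 cells of an old isolate, alone and mixed with mash. No growth alone implicates the plates, while failure only with mash means carryover or inhibition. Recovery with gentler treatment points to over-sterilisation, provided the final rinse plates stay clean.

Check last month's rinse controls too, as those hundreds could have been surface survivors. Keep the current plates bagged for another week or so, and if the repeat is also sparse, try R2A or tenth-strength TSA.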